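Dear colleague,

Any step that leaves material behind can bias a measurement, if the thing you are measuring is especially likely to be in that material.

Worm biochemists meet this when they spin debris out of a detergent-free homogenate. Membranes sediment too, carrying their attached proteins. If a mutant sends more of one protein into the pellet, the remaining liquid suggests that it has less overall. Repeating the blot only repeats the error, and the loading control looks fine.

Serum chemists remove proteins with acetonitrile before measuring small molecules. Unless they acidify first, signals can be weaker and more erratic, probably because molecules bound to the proteins are thrown out with them. In both cases, whereabouts seems to decide what gets counted.

Now to your plan.

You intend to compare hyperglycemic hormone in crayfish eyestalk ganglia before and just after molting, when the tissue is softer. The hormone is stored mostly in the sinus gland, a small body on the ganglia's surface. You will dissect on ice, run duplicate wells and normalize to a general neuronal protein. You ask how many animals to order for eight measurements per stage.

The number depends on how many glands reach the tube. Whatever clings to the discarded sheath is your pellet, and the neuronal protein is your loading control. I suspect that soft eyestalks will lose more glands, giving false evidence of release that extra animals would only make more convincing. Unlike a pellet, a torn fragment is hard to retrieve, so rely on inspection.

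In shore crab pericardial organs, losing the small regions holding ecdysis-triggering hormone can imitate about 95% depletion, unnoticed by evenly spread peptides. A recovery control has to live where the target lives.

Run pilot dissections at both stages and score each gland before extraction. If only half survive intact after molting, order about sixteen animals for that stage, using one eyestalk each. Exclude on anatomy alone, report exclusions by stage, and compare intact with deliberately glandless samples within one stage to size the artifact.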